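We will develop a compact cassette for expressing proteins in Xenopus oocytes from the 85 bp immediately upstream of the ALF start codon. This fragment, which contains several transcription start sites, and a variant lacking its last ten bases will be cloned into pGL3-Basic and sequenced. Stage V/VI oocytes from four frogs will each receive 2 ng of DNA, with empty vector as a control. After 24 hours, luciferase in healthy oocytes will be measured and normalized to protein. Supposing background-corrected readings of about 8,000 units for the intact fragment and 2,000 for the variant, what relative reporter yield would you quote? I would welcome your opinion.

Let's follow the plasmid into the oocyte. It has to reach the nucleus to be transcribed, so we aim for the germinal vesicle. There it is assembled into chromatin over a few hours, and transcripts and luciferase then accumulate. Meanwhile, the oocyte heals and, without a maturation signal, stays arrested in prophase. ALF is normally expressed in oocytes, so at 24 hours we are still measuring a cell in which this promoter should work.

Some injections will miss the nucleus, and protein normalization won't correct for that. To create a fourfold gap, though, we would have to hit the nucleus about four times as often with one construct. That is unlikely with the same technique across four frogs, and the nearly identical plasmids should otherwise be handled alike.

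Now let's follow the RNA. The ten deleted bases sit just before the native start codon, so they probably lie in the 5′ untranslated region of transcripts that start further upstream. Removing them could eliminate a start site, change RNA stability or alter how well ribosomes initiate. Could translation account for much of the difference? It could, and that would matter if we claimed a fourfold change in transcription. But we are building a protein expression cassette, and a loss at any of those steps is a real loss of yield. Both constructs encode the same luciferase, so activity is a fair measure of how much accumulates.

We would therefore quote 2,000 divided by 8,000: the variant gives about 25% of the intact fragment's reporter yield, a fourfold reduction, at 24 hours under these conditions. We would keep the intact 85 bp for the cassette and describe the result as luciferase activity per unit protein. We would need RNA levels and start-site mapping only if we wanted to explain the loss.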